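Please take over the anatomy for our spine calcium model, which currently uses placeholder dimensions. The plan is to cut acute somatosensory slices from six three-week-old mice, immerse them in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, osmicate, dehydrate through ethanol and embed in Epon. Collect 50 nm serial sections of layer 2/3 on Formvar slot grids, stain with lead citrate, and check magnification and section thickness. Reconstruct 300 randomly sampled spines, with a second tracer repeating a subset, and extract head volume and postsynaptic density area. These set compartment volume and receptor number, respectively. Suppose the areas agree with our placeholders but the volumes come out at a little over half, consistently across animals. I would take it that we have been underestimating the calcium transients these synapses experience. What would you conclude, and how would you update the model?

Putting the same calcium influx into a little over half the volume would raise the initial concentration change roughly 1.8-fold, if buffering stayed the same. That inference needs the reconstructed volume to represent the living spine, however, and your measurement comes from a head that has been sliced, chilled, fixed, dehydrated and embedded.

Several measurement errors seem unlikely. You check magnification and section thickness, 50 nm sections sample most heads adequately, and a second tracer should expose idiosyncratic boundaries. Agreement across six mice argues against an unusual animal, but says nothing about a distortion shared by every block.

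Processing could supply that distortion. Spine heads are mostly water, which can leave in hypertonic fixative, and ethanol dehydration and resin curing can contract the tissue further. Chilling before fixation is complete may also alter their actin-supported shape. As a rough calculation, an 18 percent reduction in each dimension leaves 55 percent of the volume, so plausible shrinkage could explain much of your discrepancy.

The matching postsynaptic density areas appear to argue against this, since uniform shrinkage of that size would reduce areas by about a third. But the density is a compact, crosslinked protein scaffold that may keep its dimensions while the watery head contracts, though findings on such selective shrinkage vary between laboratories. The placeholders are also unvalidated, so matching one cannot certify preservation. Combining a preserved area with a shrunken volume would inflate receptor number per unit volume and produce precisely the larger transients you propose.

I would conclude that the embedded heads are smaller than the placeholders, with a substantial risk that this overstates any difference in life. My one addition would be to estimate living head volumes in matched layer 2/3 slices, using two-photon imaging of a cytosolic fill normalized to a large dendrite, and calibrate the reconstructed distribution against them. Meanwhile, I would adopt the areas provisionally and retain the current volumes. I am confident that underestimated transients are not yet established, although some real difference may survive calibration.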